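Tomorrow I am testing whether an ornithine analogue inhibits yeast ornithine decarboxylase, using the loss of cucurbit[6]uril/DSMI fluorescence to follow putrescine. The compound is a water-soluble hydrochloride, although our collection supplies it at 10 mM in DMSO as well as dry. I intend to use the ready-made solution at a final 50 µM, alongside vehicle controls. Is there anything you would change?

Dissolve the dry compound in water. The ready-made solution would bring in 0.5% DMSO, which pushes DSMI out of cucurbit[6]uril and removes roughly nine tenths of the signal before the enzyme acts. Vehicle controls suffer the same loss, so they cannot recover your measuring range.

Keep DMSO from all sources at or below about 0.005% when reading. That limit is provisional, so check it with a solvent titration, with and without saturating putrescine. Confirm that the analogue leaves enzyme-free reporter bright before interpreting a high, steady trace as inhibition.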